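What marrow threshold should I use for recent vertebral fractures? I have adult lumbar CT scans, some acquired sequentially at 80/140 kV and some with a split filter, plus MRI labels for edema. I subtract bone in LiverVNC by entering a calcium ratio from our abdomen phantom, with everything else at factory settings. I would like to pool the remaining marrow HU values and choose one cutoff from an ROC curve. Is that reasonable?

Calcium's dual-energy ratio depends on body size, and it can climb with size at sequential 80/140 kV while dropping with a split filter. It also moves less than iodine's. LiverVNC assumes you entered a head-sized iodine value, so it is adjusting your abdominal ratio for size a second time.

Your sequential images probably miss around a fifth of the calcium. That remainder makes dense bone resemble edema. Your split-filter values may hit either end of the HU scale. No cutoff will repair this, so reprocess first.

1. Scan several calcium concentrations at head and abdomen size in both modes.
2. Regress low-energy HU on high-energy HU, and compare slopes to learn each mode's trend.
3. Disable the iodine beam-hardening correction and enter the slope matching the patient's size and mode.
4. Select basis materials matching the background.
5. Confirm that subtracted inserts match a calcium-free insert. If values climb with concentration, lower the ratio, and if they fall, raise it.

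That check matters because these expectations rest on one scanner and software version. Then build an ROC curve for each mode before considering pooling.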